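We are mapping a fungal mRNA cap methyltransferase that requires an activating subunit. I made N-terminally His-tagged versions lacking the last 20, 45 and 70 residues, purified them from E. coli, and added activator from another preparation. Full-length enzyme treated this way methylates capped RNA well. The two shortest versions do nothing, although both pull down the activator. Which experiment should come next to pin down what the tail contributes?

First remake all four enzymes in cells that also express the activator from a compatible plasmid. Without its tail, the enzyme may need the activator's protection against aggregation from the outset. It could bind yet stay inactive when mixed later, even while full length recovers.

Purify by nickel capture and gel filtration, match enzyme concentrations, and add activator until rates plateau. Assay your mixtures alongside. If only co-expression gives activity, the tail probably assists assembly and is unnecessary for catalysis. If soluble, unaggregated complexes remain inactive, a real requirement is likely. Precedent is limited, so test each deletion.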